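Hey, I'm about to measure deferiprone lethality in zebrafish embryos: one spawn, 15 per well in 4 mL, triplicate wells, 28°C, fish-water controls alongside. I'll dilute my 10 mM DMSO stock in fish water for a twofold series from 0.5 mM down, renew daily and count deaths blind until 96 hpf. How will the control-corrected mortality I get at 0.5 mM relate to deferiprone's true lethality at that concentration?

I'll start with what goes into the well besides deferiprone. Getting from 10 mM to 0.5 mM is a twentyfold dilution, so each 4 mL top-dose well contains 200 µL of DMSO, or 5% by volume. That is about 0.7 M of a solvent that crosses the chorion and disturbs membranes. Zebrafish embryos generally survive 1%, but malformations and deaths climb from roughly 2 to 2.5% over several days. At 5%, renewed daily to 96 hpf, I'd expect the solvent alone to kill most or all of them.

The fish-water controls contain no DMSO, so correcting against them removes only background deaths and credits every solvent death to the drug. The series won't expose this either, because DMSO halves along with deferiprone, to 2.5% and then 1.25%. I could get a convincing dose-response curve with no drug in the stock at all.

I also wonder whether the fish water could tie up a chelator. Deferiprone binds calcium and magnesium weakly, though, and trace iron would be far too scarce to consume much of a 0.5 mM dose, so I can set that aside.

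So I expect your corrected mortality at 0.5 mM to be near 100% and to overstate deferiprone's own lethality, probably greatly. It would match only if the drug happened to kill nearly everything by itself, which this design couldn't tell you. Since deferiprone dissolves in water well above this concentration, I'd make it up directly in fish water and check the pH. Otherwise I'd hold DMSO at the same level in every well, at 0.5% or less, with a matched vehicle control, though that needs a 100 mM stock that may not dissolve. Simply adding a 5% DMSO control would reveal the problem but leave too few survivors to measure the drug's effect.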